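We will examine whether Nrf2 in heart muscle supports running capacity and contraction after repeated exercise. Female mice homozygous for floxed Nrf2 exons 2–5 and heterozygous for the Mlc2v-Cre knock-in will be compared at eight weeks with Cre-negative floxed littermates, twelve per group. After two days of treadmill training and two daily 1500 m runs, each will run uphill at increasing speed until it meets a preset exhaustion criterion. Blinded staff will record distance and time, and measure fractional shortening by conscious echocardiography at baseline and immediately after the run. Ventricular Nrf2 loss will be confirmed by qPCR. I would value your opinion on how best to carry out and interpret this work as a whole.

Mlc2v-Cre places the recombinase under the control of the endogenous Myl2 locus, which is strongly active in ventricular cardiomyocytes from early development. Removing exons 2–5 eliminates functional Nrf2 in the cells that recombine. Heterozygous driver mice generally have normal cardiac function, and floxed littermates provide a well-matched comparison.

Because running depends on the legs as well as the heart, deletion in skeletal muscle deserves a thought. Myl2 is also expressed in slow type I fibres, so some recombination in the soleus is conceivable. However, those fibres make up only a few percent, roughly, of mouse hindlimb muscle, and the large muscles that power uphill running are overwhelmingly fast. A substantial skeletal muscle explanation would require much broader deletion than is expected from this driver. You also measure cardiac contraction directly, so the cardiac interpretation does not rest on running distance alone.

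In carrying out the work, run both genotypes in the same sessions at a consistent time of day, and record body weight and completion of the 1500 m runs. Accustom the mice to handling for conscious echocardiography. Keep the interval between exhaustion and imaging short and fixed, and record heart rate, since both affect fractional shortening. Expect ventricular qPCR to show a marked but incomplete reduction, because fibroblasts, endothelial cells and some myocytes retain Nrf2.

Choose distance or time as the primary running outcome, as the speed ramp ties them together. Analyse fractional shortening with a repeated-measures model and test the interaction between genotype and time point. Twelve mice per group gives roughly 80% power for a difference of 1.2 standard deviations, so report confidence intervals, particularly for null findings.

The design is sound and can go ahead. Shorter runs with normal baseline shortening but poorer shortening after exercise would support a role for ventricular Nrf2 in sustaining contraction and running capacity under repeated exertion.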